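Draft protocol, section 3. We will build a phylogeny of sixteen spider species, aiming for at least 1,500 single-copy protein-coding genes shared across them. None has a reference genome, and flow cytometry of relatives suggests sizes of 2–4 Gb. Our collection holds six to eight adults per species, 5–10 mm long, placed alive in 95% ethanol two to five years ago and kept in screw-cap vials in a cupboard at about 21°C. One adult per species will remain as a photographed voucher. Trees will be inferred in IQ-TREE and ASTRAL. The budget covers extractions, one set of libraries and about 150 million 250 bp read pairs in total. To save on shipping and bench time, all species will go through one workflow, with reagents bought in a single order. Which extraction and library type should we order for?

Spiders kept in ethanol at room temperature suggest DNA, so I'll start there. The budget gives 75 Gb, or about 4.7 Gb per species, which is only 1.2 to 2.3 times coverage before overlapping reads and contaminants reduce it. Recovering genes from shotgun assemblies works with small genomes or deeper sequencing. It will not give me 1,500 shared genes here.

Ultraconserved element capture tolerates old material and large genomes, but standard arachnid and spider sets target roughly one to two thousand loci. Recovery is incomplete and several loci can belong to one gene, so I would probably fall short. Custom exon baits could work, but need suitable sequences for design and money that isn't listed.

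Transcriptomes would concentrate about nine million pairs per species on expressed genes, regardless of genome size. Must I rule them out because of storage? The demand for fresh or frozen tissue comes largely from protocols that select intact messages by their poly(A) tails. I only need fragments long enough to assemble. These animals are small and went alive into 95% ethanol, which should have dehydrated them quickly and suppressed nucleases, without formalin crosslinks. Years at 21°C will probably have fragmented the RNA, but that does not mean its sequence is lost. With five to seven usable adults per species, I also have tissue to spare.

Fragmentation does decide the library. Poly(A) selection would retain mostly 3′ ends and lose coding sequence, whereas random priming reads across the fragments. I then need to remove ribosomal RNA, and probes designed for mammals may match spiders poorly. Short inserts will waste part of each 250 bp read, but partial coding sequences still serve for trees.

I am confident that shallow genome sequencing would fail, and moderately confident that RNA will reach the target, since its survival here is inferred. I would order total RNA extraction with DNase treatment and stranded, random-primed libraries for degraded input, with ribosomal depletion probes matched to spiders and little or no added fragmentation. I would extract the oldest specimens first and check yield and fragment sizes, looking for a substantial fraction above 200 nucleotides, before committing the library reagents.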